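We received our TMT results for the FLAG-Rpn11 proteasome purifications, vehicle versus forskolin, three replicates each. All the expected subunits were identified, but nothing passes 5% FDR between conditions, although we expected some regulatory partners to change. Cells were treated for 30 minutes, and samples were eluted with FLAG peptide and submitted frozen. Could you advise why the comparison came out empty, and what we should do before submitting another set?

My best bet is that any changes were too small or variable to survive multiple testing with three replicates, possibly compounded by loss of weak partners during purification. A true negative is also plausible: PKA can activate proteasomes by phosphorylating Rpn6 at Ser14, which need not change their composition. Recovering the subunits shows that the purification worked, but not that the cells responded.

I would check these in order:

1. Reexamine the existing data. Normalize to bait or the median of the 19S subunits, inspect a PCA for outliers or preparation-day effects, and use a moderated test such as limma, paired if appropriate. Consistent shifts with weak p-values suggest low power. Tight ratios near one suggest little change in the bulk pool.
2. Look for your expected partners. If they are absent or barely detected, they probably washed off. Use 2 mM ATP, 5 mM MgCl2, 10% glycerol, little salt and phosphatase inhibitors, with brief binding and washes. If they still escape, crosslink cells with about 1 mM DSP before lysis.
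3. Confirm stimulation by blotting retained lysate for phospho-VASP or phospho-CREB. If the response is weak, try 10 to 20 µM forskolin with 100 µM IBMX over 5 to 60 minutes.
4. Ask the facility how the reporters were measured. Co-isolation compresses MS2 ratios, which SPS-MS3 reduces. Also ask whether FLAG peptide interfered, in which case use protein-level cleanup such as SP3.

Before resubmitting, run a small pilot and blot for PKA activation and one or two candidate partners. If it looks promising, submit five or six biological replicates per condition in one plex, preparing vehicle and treated samples in pairs and including an untagged control.

If stimulation is good and the partners are recovered but unchanged, I would put the money into phosphopeptide analysis and a Suc-LLVY-AMC activity assay. Searching the current files for phosphopeptides is a cheap start, although sites may be missed without enrichment. Rpn11 purifications would also hide a partner's loss from just a few PKA-bound proteasomes. If you suspect that, pull down the PKA catalytic subunit and compare partner per Rpn11 between conditions, first checking that it holds proteasomes well enough to recover them above an IgG control.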